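Evidence that a process has begun, or passed one hurdle, exaggerates success when further hurdles remain. A little soap-like additive, for example, can stop aggregates from growing in a thawed protein, flattening its light-scattering trace. Keeping the protein soluble takes far more, so the reassuring sample may be almost wholly precipitated.

In Hydra, gadolinium increases the actin cups that engulf fluid, without detectably increasing dye-filled vesicles. The cups possibly abort, or the dye may be hidden. Either way, an experiment sized from cup counts falls short of visible vesicles.

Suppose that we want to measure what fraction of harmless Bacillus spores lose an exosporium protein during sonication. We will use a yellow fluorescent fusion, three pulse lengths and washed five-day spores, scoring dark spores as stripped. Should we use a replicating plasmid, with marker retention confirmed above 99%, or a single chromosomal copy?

Retention occupies the position of the cups and the flat trace, since expression, maturation and attachment all still lie ahead. Treating it as complete labelling would place spores that never glowed among those stripped, and sonication would appear more damaging than it is.

Take the chromosomal route. Even above 99% retention, plasmid fusions can leave a substantial share dark, perhaps because copy number varies. Integration sacrifices brightness but typically labels over 90%. Insert the fusion at the amylase locus with its own promoter and ribosome binding site. Select a few hundred spores in brightfield before and after treatment, score them against untagged controls, and express losses relative to the measured starting fraction.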